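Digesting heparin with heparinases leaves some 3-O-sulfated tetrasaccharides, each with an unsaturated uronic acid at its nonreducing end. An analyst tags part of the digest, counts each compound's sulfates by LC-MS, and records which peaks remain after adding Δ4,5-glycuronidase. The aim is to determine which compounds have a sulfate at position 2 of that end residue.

A peak survives either because a 2-O-sulfate blocks glycuronidase or because the tetrasaccharide is a poor substrate anyway. The second cause is common, so survival cannot establish sulfation. We therefore need a reaction that requires the sulfate. Apply Δ4,5 2-O-sulfatase alone: a sulfated parent gives way to a product 79.96 Da lighter with different retention, while an unchanged peak probably has a free 2-OH. The sulfate also perturbs the neighboring chromophore, lowering the maximum near 232 nm by about 2 nm. Check untagged material against references of both types, and assign when both tests agree.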